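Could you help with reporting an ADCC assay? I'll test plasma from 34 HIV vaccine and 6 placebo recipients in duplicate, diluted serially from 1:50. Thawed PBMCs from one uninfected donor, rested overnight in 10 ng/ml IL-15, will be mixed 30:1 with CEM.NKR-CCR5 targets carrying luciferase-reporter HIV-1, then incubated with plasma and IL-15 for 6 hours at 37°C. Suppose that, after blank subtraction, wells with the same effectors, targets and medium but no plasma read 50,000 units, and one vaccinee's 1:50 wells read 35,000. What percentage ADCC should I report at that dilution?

The calculation measures luminescence lost relative to wells without plasma, so it depends on what else differs between those wells and the sample.

IL-15 activates NK cells and can increase antibody-independent killing. However, both sets of wells contain the same treated effectors, targets and cytokine, so that killing is already reflected in the 50,000-unit reference. If it removes the same fraction of targets in each, it cancels in the ratio. It would become a problem if it left too little signal to measure reliably, which a blank-subtracted 50,000 units does not suggest. IL-15 may also strengthen antibody-dependent killing, but that is part of the assay's intended sensitivity.

Plasma itself does not cancel, because only the sample contains it. Toxicity or antibodies against the target cell line could lower luminescence without recognising HIV. To explain this result, such effects would have to remove nearly a third of the signal at just 2% plasma, which is unlikely for most samples. The six placebo recipients will show the usual size of this background, and pre-vaccination plasma, if available, would check it for this individual.

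The result is 100 × (50,000 − 35,000) / 50,000, so the value to report is 30% ADCC at 1:50, defined as loss of luciferase activity relative to no-plasma wells with IL-15-treated effectors. No further correction for IL-15 is needed. Whether the vaccinee counts as a responder is judged separately, using the prespecified positivity criterion and the placebo values.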